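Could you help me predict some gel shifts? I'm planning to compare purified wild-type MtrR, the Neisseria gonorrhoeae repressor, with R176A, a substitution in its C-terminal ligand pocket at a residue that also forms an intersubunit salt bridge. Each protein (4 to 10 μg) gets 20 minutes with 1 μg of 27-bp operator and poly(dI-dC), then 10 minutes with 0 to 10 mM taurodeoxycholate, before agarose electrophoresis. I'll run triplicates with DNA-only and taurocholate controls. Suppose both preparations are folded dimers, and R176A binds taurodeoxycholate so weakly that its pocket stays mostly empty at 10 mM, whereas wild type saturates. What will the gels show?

The amounts suit a visible shift. One microgram of 27-bp duplex is roughly 55 pmol, and 4 to 10 μg of MtrR is roughly 80 to 200 pmol of dimer. If two dimers occupy each operator, some DNA may remain free at the lowest input. Poly(dI-dC) will also take up a general DNA stain, but should be distinguishable from the short operator.

One concern is that R176A might lose DNA binding along with its salt bridge. However, the substitution lies outside the N-terminal helix-turn-helix domain, and the protein remains a folded dimer. With both partners at micromolar concentrations, affinity would probably have to fall by around a hundredfold or more to abolish the shift. That is unlikely, and the lane without bile salt tests it directly.

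Taurodeoxycholate is also an anionic detergent that forms micelles at a few millimolar, so the highest doses could disturb a weakened dimer without occupying its pocket. Bile salts are mild detergents, though, and generally leave folded soluble proteins intact, while the added 10 mM sodium is minor. Some smearing at the top dose is more plausible than complete release. Taurocholate forms micelles less readily, so it controls for this imperfectly. An unrelated repressor and its operator would settle any unexpected loss confined to the highest doses.

The gels should show both proteins shifting the operator without bile salt. As taurodeoxycholate rises, the wild-type complex should fade and free DNA should return, with release most complete at the lower protein inputs. R176A should remain largely shifted through 10 mM because its pocket stays mostly empty. DNA-only lanes should show free operator, and taurocholate should cause little release provided it binds poorly. This pattern would support a requirement for Arg176 in bile-salt binding and the resulting induction, with operator recognition preserved.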